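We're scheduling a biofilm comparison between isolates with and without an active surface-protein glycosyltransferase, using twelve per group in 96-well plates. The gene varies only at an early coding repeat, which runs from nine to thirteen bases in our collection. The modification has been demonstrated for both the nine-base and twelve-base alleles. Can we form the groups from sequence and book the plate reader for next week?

Your groups would rest on an indicator of capacity, and those overstate activity when they persist after function is lost. Algae held in the dark can look healthy by their fluorescence ratio despite having no measurable electron transport. The genetic equivalent is an in-frame length that has never been shown to work, and in one phosphorylcholine transferase a single added glycine does abolish the detectable product.

For your gene, the final function is already established at both in-frame lengths, so nothing is being taken on trust. Put nine and twelve in the ON group, and ten, eleven and thirteen in the OFF group. Book next week, spread both groups across the plates, and treat each isolate as one biological replicate.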